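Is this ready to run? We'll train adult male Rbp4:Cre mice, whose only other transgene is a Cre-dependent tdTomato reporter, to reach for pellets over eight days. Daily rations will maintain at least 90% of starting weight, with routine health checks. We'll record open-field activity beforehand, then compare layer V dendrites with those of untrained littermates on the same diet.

Whenever one marker defines a target, I ask what else shares it, since the others get swept in unnoticed. Routine bacterial typing can mistake a mouse's own staphylococci for an introduced strain because both match at the few genes examined.

Your driver does have another target, the liver. When it activates MEK1, livers enlarge, and mice can sicken and die on a diet like yours, though the mechanism is unsettled. That cross calls for 2-4 hour fasts before 5-minute sessions, and caution about blaming low activity on cortex.

The concern, however, depends on recombination changing growth signalling. Yours switches on an inert fluorescent protein. Red liver cells won't compromise the animals, and they can't be confused with dendrites in a brain section. Go ahead with the ration, routine checks and open-field measurements as written.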